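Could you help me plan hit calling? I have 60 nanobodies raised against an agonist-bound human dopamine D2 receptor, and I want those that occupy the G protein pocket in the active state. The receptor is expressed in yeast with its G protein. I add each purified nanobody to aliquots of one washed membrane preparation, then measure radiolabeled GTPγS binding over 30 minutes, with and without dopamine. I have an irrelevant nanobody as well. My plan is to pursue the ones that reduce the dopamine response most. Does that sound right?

Yes, pursue the inhibitors. Pocket binders can raise output when they are coexpressed with a poorly trafficked receptor in living cells, apparently by helping more of it reach the surface over hours. You are adding purified protein to washed membranes. Nothing is being synthesized or delivered, and every tube gets the same amount of receptor, so competition should show up as reduced signal.

Run replicates at a near-maximal dopamine concentration, within the linear part of the time course. Subtract nonspecific binding measured with excess unlabeled GTPγS. For each nanobody, calculate:

Fraction retained = (dopamine − basal, with candidate) / (dopamine − basal, with irrelevant nanobody).

Match protein concentration and buffer across tubes. Take the candidates that fall clearly below control scatter, titrate them, and rank them by potency and depth of inhibition.

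Then test membranes carrying an unrelated receptor, to exclude direct G protein inhibitors. Finally, confirm increased agonist affinity in a binding assay, since an inactive-state binder would also suppress the response. You do not need a separate search for enhancers.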